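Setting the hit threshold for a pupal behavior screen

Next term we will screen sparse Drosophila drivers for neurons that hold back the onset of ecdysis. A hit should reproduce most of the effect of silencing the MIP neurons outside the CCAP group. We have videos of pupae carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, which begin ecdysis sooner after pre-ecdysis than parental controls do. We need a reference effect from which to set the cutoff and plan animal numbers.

Most people would subtract the existing genotype's mean interval from the control mean. That could understate the reference effect, because CCAP-Gal80 incompletely blocks MIP-Gal4 in the ecdysis-starting neurons of abdominal neuromeres 1–4. Silencing those cells delays ecdysis, so leakage could hide part of an acceleration. This bias is expected but unmeasured.

1. Rebuild the reference with Burs-Gal80 or Pburs-Gal80. The same neurons express bursicon, and these lines suppress MIP-Gal4 there more completely.

2. Substitute UAS-mCD8-GFP for Kir2.1 and stain for GFP and CCAP at pupal ecdysis, because the ranking comes from qualitative larval staining. Require GFP-negative CCAP cells in neuromeres 1–4 and GFP-positive targets.

3. Record coverage in neuromeres 8–9. Their CCAP/MIP cells are mapped as lacking bursicon and should remain silenced. If the reference must exclude them, try both Gal80s together and validate that untested pairing.

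4. Time each Gal80 genotype beside no-Gal80 and parental controls. Consult the images, since both leakage and coverage can shift timing.

5. Calculate the cutoff and animal numbers from the genotype with verified protection, because every hit call inherits that reference.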